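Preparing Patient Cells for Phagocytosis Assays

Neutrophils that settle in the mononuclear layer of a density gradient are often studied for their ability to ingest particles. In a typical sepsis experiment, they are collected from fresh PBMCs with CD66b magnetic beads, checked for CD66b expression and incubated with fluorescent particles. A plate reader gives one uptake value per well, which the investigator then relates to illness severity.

Stain every preparation for CD14 as well as CD66b before assigning its activity to neutrophils. Selection from septic PBMCs can yield CD66b-low CD14⁺CD15⁻ monocytic cells in addition to CD66b-high CD14⁻CD15⁺ granulocytes. Both register as CD66b-positive, and both lineages ingest particles, so neither overall purity nor well fluorescence distinguishes them.

Sample the cells on either side of the magnetic step, adding a viability dye, CD15, CD11b, CD33 and HLA-DR to the panel. Analyze live single cells in a scatter region wide enough for monocytes. On a CD66b versus CD14 plot, define positivity from fluorescence-minus-one controls and separate dim from bright according to the observed clusters. CD15 serves only as corroboration because its resolution can be poor in sepsis.

Tabulate the two subsets by patient, as the frequency and extent of mixing remain uncertain. Where uptake must be ascribed to granulocytes, assay sorted CD66b-high CD14⁻ cells, or use prior CD14 depletion and confirm its success. In other cases, report the result as uptake by PBMC-derived CD66b⁺ cells and give their measured composition.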